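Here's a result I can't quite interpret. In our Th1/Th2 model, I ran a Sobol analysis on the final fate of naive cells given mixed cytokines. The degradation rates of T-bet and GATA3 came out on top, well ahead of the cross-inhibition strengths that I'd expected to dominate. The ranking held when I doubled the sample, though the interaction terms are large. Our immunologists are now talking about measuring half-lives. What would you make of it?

The result is plausible, but it may reflect protein levels more than timing. Degradation sets both response speed and steady-state abundance, and abundance determines how strongly each factor represses the other. Large interactions are expected when fate depends on such ratios.

1. Rerun with steady-state levels (relative to repression thresholds) and turnover as separate inputs. If turnover still dominates, fate is probably a race between T-bet and GATA3. Starting from zero could distort that race, since naive cells already express some GATA3, so check that the ranking holds from each parameter set's cytokine-free naive steady state.
2. Check that the parameters had comparable, defensible log ranges, since doubling the sample only tests convergence.
3. Plot fate against the two degradation rates on log axes. A diagonal boundary suggests their ratio matters.

If turnover holds up, measure both half-lives under mixed cytokines during the first day or two of activation. Otherwise, measure abundance first by calibrated flow cytometry.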